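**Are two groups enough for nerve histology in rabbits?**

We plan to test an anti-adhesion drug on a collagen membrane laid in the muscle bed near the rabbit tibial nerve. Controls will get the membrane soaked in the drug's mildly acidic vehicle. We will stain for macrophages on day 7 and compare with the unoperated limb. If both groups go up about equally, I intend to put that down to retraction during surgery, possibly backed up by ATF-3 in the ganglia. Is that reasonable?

You need a third group, with the same incision and retraction but no membrane. Your two groups can reveal what the drug adds. Anything they share could come from the operation, the soaked membrane or both, and the unoperated limb cannot distinguish these because it gets none of them.

There is good reason to check. In rats, a collagen sponge wetted with buffer and placed beside the spine leaves more macrophages in nearby nerves and ganglia at one week than surgery does by itself. Whether they come to clear collagen or in response to acidity, or for some other reason, you would need the same control. A membrane in a rabbit leg may or may not do this, and the comparison below will test it.

ATF-3 won't back up your interpretation. In the rat, it goes up similarly at 24 hours with and without the sponge, despite the later difference in macrophages.

Here is what I would do:

1. Allocate rabbits to surgery alone, membrane with vehicle, and membrane with drug. About five each in the first two groups is a sensible initial check.
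2. Keep exposure, retraction and closure identical.
3. Collect the nerve and its ganglia on day 7, and stain evenly spaced sections with a macrophage antibody validated for rabbit.
4. Count positive cells per tissue area on coded slides. Don't rely on bulk CD68 mRNA, which can leave you undecided when counts show a difference.
5. Compare vehicle membrane with surgery alone, and then drug membrane with vehicle membrane.

If the vehicle membrane clearly exceeds surgery alone, credit the difference to membrane plus vehicle. If it doesn't, say that you found no implant effect at seven days with that many rabbits.

With only two groups, you would have to describe the rise as the joint result of operation and implant. Since you want to name its cause, order the additional rabbits.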